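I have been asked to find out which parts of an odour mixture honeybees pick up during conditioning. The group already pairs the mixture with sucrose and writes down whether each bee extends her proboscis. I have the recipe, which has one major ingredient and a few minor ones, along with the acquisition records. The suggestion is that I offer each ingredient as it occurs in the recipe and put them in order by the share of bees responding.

What would a weak memory look like on that score sheet? Given enough odour, it could produce the same "yes" as a strong one. Bringing everything to one high concentration would leave that ceiling in place. I need a shared dilution about tenfold below the weakest ingredient in the recipe, where poorly learnt odours should stop working.

So I will make identical series reaching down that far. Separate bees must show that each odorant can be learnt and discriminated at the bottom level. That level rests on limited evidence, so I will pilot it, going lower if everything matches the mixture and partway back if nothing works.

I will train at least 30 bees and test from faint to strong without reward, shuffling odorants within levels. Briefly rewarded mixture trials in between should limit extinction. For bees still responding to the mixture, I will report proportions, Cochran's Q and McNemar comparisons against the mixture, dividing 0.05 by the number of comparisons. Any order I find belongs to this recipe alone.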